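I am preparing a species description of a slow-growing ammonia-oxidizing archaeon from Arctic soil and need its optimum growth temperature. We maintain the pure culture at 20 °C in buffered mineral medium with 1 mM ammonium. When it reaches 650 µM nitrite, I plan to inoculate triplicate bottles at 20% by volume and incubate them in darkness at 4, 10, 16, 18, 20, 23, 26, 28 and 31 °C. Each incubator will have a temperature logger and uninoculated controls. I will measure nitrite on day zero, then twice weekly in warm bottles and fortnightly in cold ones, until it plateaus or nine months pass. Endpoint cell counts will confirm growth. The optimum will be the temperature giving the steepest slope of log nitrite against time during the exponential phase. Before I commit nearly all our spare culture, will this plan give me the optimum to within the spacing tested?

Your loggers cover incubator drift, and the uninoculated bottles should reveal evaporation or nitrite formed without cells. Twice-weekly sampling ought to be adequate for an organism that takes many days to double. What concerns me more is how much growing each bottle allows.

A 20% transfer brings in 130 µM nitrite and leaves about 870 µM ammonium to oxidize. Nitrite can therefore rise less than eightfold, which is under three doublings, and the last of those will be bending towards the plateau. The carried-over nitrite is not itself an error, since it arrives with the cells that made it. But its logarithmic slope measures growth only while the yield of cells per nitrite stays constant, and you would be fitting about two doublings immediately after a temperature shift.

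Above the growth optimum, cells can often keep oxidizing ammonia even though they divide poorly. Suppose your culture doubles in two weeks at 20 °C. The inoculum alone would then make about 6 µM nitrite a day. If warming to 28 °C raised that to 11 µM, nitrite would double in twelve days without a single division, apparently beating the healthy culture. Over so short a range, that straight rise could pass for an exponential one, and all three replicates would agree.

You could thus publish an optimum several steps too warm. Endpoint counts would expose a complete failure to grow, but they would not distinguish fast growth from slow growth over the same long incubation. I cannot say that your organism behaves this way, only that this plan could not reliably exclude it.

What would exclude it is a rate that repeats after the original cells have been diluted away. A smaller inoculum would lengthen the curve, but you would still have no later rate to compare it with. Since the first passage includes the temperature shift, you need at least two more to see whether the rate has settled. Slowing that continues through the second and third passages has some limited experimental support, although its cause is untested and your strain may differ.

Start the bottles as planned, then take the fastest temperature, those on either side and the 20 °C control through three or more passages. Transfer 20% at 650 µM nitrite every time, and plot each slope against passage number. Drop temperatures whose slope or final nitrite keeps declining against the control, adding a passage wherever you cannot tell. Your endpoint counts, repeated each round, will show whether cells are being replaced as fast as you dilute them.

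Expect the work to take at least a year. The optimum for your species description is the fastest temperature whose rate holds steady.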